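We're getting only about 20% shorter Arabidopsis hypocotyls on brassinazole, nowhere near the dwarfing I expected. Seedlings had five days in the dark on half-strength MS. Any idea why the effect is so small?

My best bet is that the seedlings are getting too little active brassinazole. At 1 to 2 µM, dark-grown Col-0 should be less than half the control length, usually with opened cotyledons. Check the dilution, then make a fresh 10 mM stock in DMSO and freeze it in aliquots. Add it once the agar has cooled to about 55°C, mix well and use the plates within a week.

Next, look at your controls, which should be roughly 15 to 20 mm with closed cotyledons. If they are short and open, a light leak is shrinking the difference, so double-wrap the plates in foil. If they are short and uneven, suspect late germination. Stratify for three days and give about six hours of light before wrapping. Also check the genotype, since accessions vary and lines such as bzr1-1D are resistant.

One experiment should settle it. Grow your line beside Col-0 on 0, 0.5, 1, 2 and 5 µM with matched DMSO, adding the old stock at 2 µM, and measure about 30 seedlings each. Sow directly on the drug plates, and include det2 if you have it to show what full dwarfing looks like.

If only the fresh stock works, discard the old one. If even Col-0 barely responds, buy a new lot or try 1 to 2 µM propiconazole, a cheap alternative inhibitor of brassinosteroid synthesis.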